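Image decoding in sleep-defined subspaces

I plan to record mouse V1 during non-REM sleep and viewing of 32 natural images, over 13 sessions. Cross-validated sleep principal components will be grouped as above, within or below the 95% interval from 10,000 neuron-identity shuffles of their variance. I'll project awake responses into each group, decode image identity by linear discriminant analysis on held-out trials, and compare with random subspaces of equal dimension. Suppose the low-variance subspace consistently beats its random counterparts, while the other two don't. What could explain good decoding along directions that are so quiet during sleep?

I'll begin with what the decoder responds to, which is separation between image means relative to trial-to-trial scatter. Low variance during sleep puts no limit on that separation. A direction is quiet when it subtracts neurons that normally rise and fall together, and an image that drives only some of them can move activity a long way along it.

Could my cutoffs manufacture the advantage? They do divide a continuous spectrum, and larger subspaces tend to decode better. But the boundaries are set without image labels, each group faces random subspaces of its own size, and decoding is scored on held-out trials. If signal and noise during viewing were unrelated to the sleep axes, every group would match its random counterparts. Moving a boundary could change the size of the advantage, but would hardly create one consistently across 13 sessions.

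I also wonder whether these directions are just poorly estimated leftovers. Cross-validation guards against that, and directions picked by sampling error should behave much like random ones, so this would mainly dilute the effect.

My reading is that the quiet subspace has a better ratio of image signal to noise. Shared fluctuations seen in sleep probably recur during waking with arousal and movement, and cancel along these directions, while selective, sparse visual responses survive. Comparing between-image and within-image variance in each subspace would show how much comes from stronger signal and how much from lower noise. Whether the brain reads out these directions remains a separate question.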